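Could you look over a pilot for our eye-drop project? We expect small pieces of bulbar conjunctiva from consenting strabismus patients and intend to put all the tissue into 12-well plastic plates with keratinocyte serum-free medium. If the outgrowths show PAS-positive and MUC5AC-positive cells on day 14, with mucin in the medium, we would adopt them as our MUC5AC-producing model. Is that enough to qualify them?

No, because these outgrowths meet all three criteria at day 14 while having no detectable MUC5AC message and next to no full-size MUC5AC in their lysates. I would change the pilot as follows.

On the day of surgery, hold some tissue back. Release its cells with dispase and store their lysate, since each patient must serve as their own reference. With small specimens, give this priority over extra staining wells.

On days 7 and 14, lyse outgrowths and measure total protein. Reduce the samples and run 12 µg of each, alongside the matching fresh lysate, on a 3–8% Tris-acetate gel.

After transfer and probing for MUC5AC, quantify only the broad signal at about 500 kDa. Divide by micrograms loaded and express it as a percentage of the patient's fresh value. Don't take comfort from a smaller MUC5AC form in the medium, because that lingers despite the loss.

An acceptance cutoff has yet to be established, so report the percentages themselves. If only a trace remains on day 14, don't adopt those cultures as your MUC5AC-producing model.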